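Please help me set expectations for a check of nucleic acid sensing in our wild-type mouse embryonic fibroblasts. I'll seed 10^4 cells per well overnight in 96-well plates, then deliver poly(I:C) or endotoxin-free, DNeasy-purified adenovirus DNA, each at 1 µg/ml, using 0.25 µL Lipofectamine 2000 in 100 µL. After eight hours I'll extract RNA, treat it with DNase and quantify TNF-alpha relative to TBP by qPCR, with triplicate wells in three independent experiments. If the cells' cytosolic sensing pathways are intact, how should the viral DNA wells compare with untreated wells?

Let's start with what the qPCR counts, which is amplifiable TNF-alpha template relative to TBP. Adenovirus DNA contains no mouse Tnf target, and DNase deals with cellular genomic DNA, so a rise should mean more transcript. Long double-stranded DNA reaching the cytosol activates cGAS and STING, which drive NF-kappaB as well as IRF3. We have 100 ng of DNA with 0.25 µL of lipid, a normal delivery ratio, and eight hours is a reasonable time to see the response.

Now suppose DNA sensing were absent. What else could raise the signal? The lipid can stress cells, and untreated wells don't control for that. To mislead us, though, it would need to induce Tnf several-fold by itself, and at this ordinary dose we expect little effect compared with a transfected ligand. A lipid-only well would confirm that cheaply. With endotoxin also excluded, and little TLR9 activity expected in these fibroblasts, cells lacking cytosolic DNA sensing should stay near baseline, even while responding to poly(I:C) through their separate RNA sensors.

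Could we miss a real response? Fibroblasts make much less TNF-alpha than macrophages, and 10^4 cells give us limited RNA, so untreated wells may sit near the detection limit. That makes the exact fold change unstable, but it is unlikely to hide induction if TBP amplifies well. If the baseline is undetectable, we report the increase as a lower bound.

So with intact pathways, we expect the viral DNA wells to show clearly more TNF-alpha mRNA than untreated wells. As a rough estimate, that means several-fold to tens of fold, depending on the fibroblast line and its baseline. Poly(I:C) should also raise it, though the two responses need not match in size.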